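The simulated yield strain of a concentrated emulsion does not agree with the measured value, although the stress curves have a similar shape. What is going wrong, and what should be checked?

The likeliest cause is a mismatch in effective volume fraction. Yield strain rises with compression above jamming, so an error of a few percentage points can shift it while leaving the curve's shape familiar. Check the fraction by drying a weighed sample if the oil is nonvolatile, and allow for film thickness if the droplets are submicron. Compare at the same distance above jamming, which is near 0.64 in three dimensions and 0.84 in two, although a 2D model will only ever approximate a bulk sample.

The next possibility is that yield means different things in the two cases. The end of linearity, the stress peak and the crossover of the oscillatory moduli can differ severalfold. Apply one protocol and one criterion to both, and check the strain convention, since tensor shear strain is half the engineering value. Do this first because it costs nothing.

Third, the sample may not experience the strain you impose. Wall slip generally inflates the apparent strain, and shear banding concentrates it in part of the gap. Repeat with rough surfaces at two gaps, then at a tenth of the rate, keeping the preshear and rest time fixed. Gap dependence suggests slip or banding, while rate dependence means a quasistatic simulation isn't yet a fair comparison.

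Finally, the model may rearrange too easily or too reluctantly. Soft spheres become unreliable at high compression, dry foam models yield late for wet emulsions, and both miss any adhesion. Match the size distribution, halve the strain step to check convergence, and dilute a sample in its own continuous phase to see whether clusters persist.

For a quick diagnosis, divide each curve's axes by its own yield strain and stress. If they collapse, the basic mechanics is probably sound, and a simulated yield that comes late suggests too dry a model, while an early one suggests slip or too little compression. Should the gap remain, calibrate an effective volume fraction on one sample and test that same offset at two other concentrations.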